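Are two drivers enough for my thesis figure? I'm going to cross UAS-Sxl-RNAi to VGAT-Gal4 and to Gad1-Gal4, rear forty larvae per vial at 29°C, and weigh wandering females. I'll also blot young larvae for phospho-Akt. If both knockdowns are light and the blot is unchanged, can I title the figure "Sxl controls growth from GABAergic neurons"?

Your VGAT-Gal4 cross also removes Sxl from the insulin-producing cells (IPCs), where it promotes female growth, and an unchanged blot won't exclude them. Gad1-Gal4 misses IPCs, and both drivers include GABA-negative cells, so two light genotypes needn't share a cellular cause.

Add an Ilp2-Gal4 knockdown. Then attempt to exempt IPCs from VGAT-Gal4 using Ilp2-lexA::VP16 plus lexAOP-Gal80, checking that they retain Sxl staining. Whether weight recovers over no-LexA siblings is an open question, and recovery would implicate IPCs. Put the driver names in your title until you've demonstrated that the GABA-positive cells account for the effect.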